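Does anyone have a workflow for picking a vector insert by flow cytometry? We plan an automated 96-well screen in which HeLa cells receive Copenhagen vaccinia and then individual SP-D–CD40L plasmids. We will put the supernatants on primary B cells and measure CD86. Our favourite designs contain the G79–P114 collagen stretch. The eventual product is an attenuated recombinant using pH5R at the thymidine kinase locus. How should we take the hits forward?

Take a collagen-free linker design through to virus along with your best hit, even if it ranks lower on the plate. Your cytometer reads the same kind of supernatant as any other CD40 assay, so the same reversal applies. Fusions with that 12-repeat stretch come out ahead after transfection, but their recombinants yield less protein and give much weaker supernatants. The reason for the lower yield remains open. More replicate wells will only sharpen the plasmid ranking.

For the second insert, place a signal peptide first, followed by human SP-D A21–S45 and D223–E252, a twelve-residue glycine–serine linker, and finally the CD40L ectodomain.

Once both recombinants are titred, infect identically seeded HeLa wells at a multiplicity of 0.1, including an empty-vector control. Harvest at 48 hours and immunoblot the media for secreted fusion. Apply matching dilutions by volume to B cells from the same donor, and compare CD86 on live cells below saturation. Advance the virus whose supernatant keeps stimulating at the greater dilution.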